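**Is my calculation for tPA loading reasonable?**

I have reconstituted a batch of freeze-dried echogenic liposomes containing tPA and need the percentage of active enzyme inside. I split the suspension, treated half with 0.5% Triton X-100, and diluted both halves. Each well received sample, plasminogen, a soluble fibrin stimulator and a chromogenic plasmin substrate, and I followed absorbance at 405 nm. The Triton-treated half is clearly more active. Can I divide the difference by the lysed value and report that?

**Best answer**

Yes, that calculation suits your assay.

It runs into trouble when tPA is measured directly with a small peptide substrate. In some freeze-dried echogenic preparations, enclosed tPA cleaves such peptides without any lysis, so it gets counted as external. People in that position need to block the outside enzyme with excess PAI-1 and measure the surviving activity.

Your wells, however, depend on tPA activating plasminogen. That is a large protein, and the liposomes shield their contents from it. Your color comes from plasmin generated outside, so the intact sample reports accessible tPA and the lysed sample reports the total. Go ahead as follows.

1. Bring equal aliquots to the same volume, one with buffer and one with 0.5% Triton, and leave them for five minutes at room temperature.
2. Dilute both identically in isotonic buffer containing 1 mg/mL BSA, choosing dilutions within the assay's working range.
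3. Prepare free tPA standards with and without the matching amount of Triton, since detergent can change the response.
4. Include blanks without tPA and sample wells without plasminogen. The latter account for turbidity and any direct cleavage of the plasmin substrate.
5. Take the early, blank-corrected slope of absorbance against time squared, because plasmin accumulates during the read. Convert each slope to tPA activity with its matching standard curve.
6. Calculate **enclosed percentage = 100 × (lysed − intact)/lysed**, and repeat with independent vials.

Take most care over step 3, because any stimulation by Triton would otherwise pass for released enzyme.

Labs report mixed results on how tight these membranes are, so check that your intact fraction stays steady across dilutions and over your handling time. Describe the result as active tPA shielded from plasminogen, since shielding alone does not prove that it sits in the lumen.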